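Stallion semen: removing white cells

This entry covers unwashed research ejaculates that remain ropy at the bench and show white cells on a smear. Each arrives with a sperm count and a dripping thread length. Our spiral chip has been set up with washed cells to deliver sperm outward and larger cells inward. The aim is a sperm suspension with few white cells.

Plan on four passes, and treat the first one or two as fluid conditioning. This advice rests on limited human semen evidence, so verify it with stained equine leukocytes.

1. Flag threads longer than 2 cm. Such samples may contain gel that survives dilution and is thought to push large cells outward.
2. Dilute about 50-fold, preparing more than sixteen times the rig's dead volume, because every pass roughly halves the liquid.
3. Add fluorescent 10-µm beads to a test portion. Sperm can focus perfectly while most large particles follow them, so a single run with good yield proves nothing about purity.
4. Run at the washed-cell flow setting, discard the inner output and reload the outer. Repetition appears to disrupt and remove the gel, allowing later passes to purify.
5. Count beads and sperm each round, and image the bead stream for its return to the inner wall. Multiply the individual retained fractions to obtain overall carryover, since retention changes between rounds.
6. Finish when purity is adequate. If the beads never move inward, prewash or increase the dilution.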